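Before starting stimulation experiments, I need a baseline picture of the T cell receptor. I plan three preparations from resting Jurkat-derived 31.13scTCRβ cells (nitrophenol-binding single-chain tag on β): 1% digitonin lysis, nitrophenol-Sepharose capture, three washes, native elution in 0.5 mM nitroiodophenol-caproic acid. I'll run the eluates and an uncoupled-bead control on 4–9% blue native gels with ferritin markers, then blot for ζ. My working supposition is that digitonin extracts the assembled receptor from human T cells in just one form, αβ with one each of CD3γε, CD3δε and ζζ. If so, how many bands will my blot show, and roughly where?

Follow the receptor from its assembly in the endoplasmic reticulum. The tagged β chain has to pair with α and the CD3 dimers before acquiring ζζ, and the tag could conceivably disturb this or recruit another protein. To give an extra band, though, it would have to create a substantial, stable population that also contains ζ. The tag is a small extracellular module, far from the transmembrane contacts that drive assembly, so it should just add roughly 25–30 kDa to every captured receptor. Free β and partial assemblies may bind the beads too, but they lack ζ and will be invisible on your blot.

At lysis, the receptor exchanges most of its membrane for digitonin, then spends hours being captured and washed. It could shed ζ here or on meeting Coomassie dye, but cold digitonin preserves these contacts well, and hapten elution involves no acid or denaturant. Provided digitonin remains in the washes and eluent, it should reach the gel intact. Any ζ lost before elution washes away, weakening the signal without adding a band.

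On the gel, the receptor carries its tag, glycans, residual lipid, detergent and dye. It will therefore migrate well above its polypeptide mass of roughly 200–220 kDa when compared with soluble markers.

If your supposition holds, expect one ζ-reactive band in each of the three preparations, near the 440 kDa ferritin marker at roughly 400–500 kDa apparent mass. There should be no distinct band near the 880 kDa ferritin dimer, and the uncoupled-bead lane should be blank.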